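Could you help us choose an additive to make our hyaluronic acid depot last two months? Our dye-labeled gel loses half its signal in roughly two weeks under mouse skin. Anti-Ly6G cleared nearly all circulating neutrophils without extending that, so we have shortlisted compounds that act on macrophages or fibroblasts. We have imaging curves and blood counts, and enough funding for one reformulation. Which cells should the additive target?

Hold off on choosing, because your shortlist may omit the cells that matter. Neutrophils that escape the antibody keep entering the depot, and a few may provide all the oxidant needed. For now, you can say only that depleting circulating neutrophils did not appreciably change degradation.

1. Divide each depot's fluorescence by its early baseline. Record the time to 50% signal and any initial plateau, so you can distinguish delayed onset from slower breakdown.

2. Count explant cells on day 1 and at about two weeks. Include intracellular Ly6G staining, since your antibody can mask the surface marker. Calculate the residual fraction as the depleted count divided by the control count, and treat even a small remainder as potentially sufficient. Do likewise if you try intraperitoneal clodronate, which can clear most blood monocytes while sparing implant macrophages.

3. Give priority to comparing gp91phox-deficient mice with controls matched for sex and background. This disables the phagocyte oxidative burst however many cells arrive. If the burst drives breakdown, gels that normally vanish in weeks can last months. Persistence in NSG mice offers less specific support.

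4. Irradiate another group, transplant stem cells, and implant the gel. Collect depots during any plateau and as signal starts falling. Look for breakdown beginning as neutrophils arrive, allowing roughly three weeks.

5. Include a hydrolytically degrading gel, such as oxidized alginate. It should disappear equally fast in irradiated and healthy hosts, showing that irradiation does not simply preserve any material.

If impairment blocks breakdown and neutrophil return accompanies its restart, the results support a key role for functional neutrophils. I would then spend your reformulation on protection against oxidation.

The evidence for this approach is confined to small groups, one material and one site. These manipulations also affect macrophages, so before committing to a neutrophil-specific additive, test neutrophil-restricted deletion or rescue with normal neutrophils.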